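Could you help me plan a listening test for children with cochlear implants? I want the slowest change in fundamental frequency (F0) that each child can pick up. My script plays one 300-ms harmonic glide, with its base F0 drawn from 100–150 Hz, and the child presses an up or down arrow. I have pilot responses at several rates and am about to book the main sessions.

Each arrow press reflects both how the pitch moved and how high it was. Listeners call high sounds "up" even when F0 is randomized, so steep falls that start high can be labeled as rises.

Switch to an odd-one-out task. Make a rise and a fall that both span base to base × 2^(0.3 × rate), with rate in octaves/s. Play either as the reference, then both in random order, and ask which differed from the first. Overall height now favors neither answer.

Practice at 11 octaves/s, then shuffle doubling rates from 0.17 to 11, with ten trials per rate and direction. Expect thresholds around 2.5 octaves/s, but the evidence is thin, so adjust the range for each child.

Fit Weibull curves against log rate for each target direction. Children often plateau well below perfect, so use a loose lapse prior of 0 ± 30% and a low criterion. Report where d′ = z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal function.

Finally, plot each direction's accuracy against base F0, including your pilot data. Opposite slopes reveal answers based on height.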